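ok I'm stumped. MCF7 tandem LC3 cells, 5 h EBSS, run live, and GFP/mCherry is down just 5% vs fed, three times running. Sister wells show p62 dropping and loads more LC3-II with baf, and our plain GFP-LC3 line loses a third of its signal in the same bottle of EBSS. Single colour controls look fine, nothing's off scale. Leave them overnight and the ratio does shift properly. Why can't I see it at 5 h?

My bet is that mCherry is falling along with GFP, so the ratio cancels the flux your controls show. Lysosomes quench GFP but also degrade mCherry, and the early losses can be similar. Overnight, GFP loss pulls ahead and the ratio shifts.

Early red loss isn't universal, so check each channel, starved versus fed, in your existing files. If both fall, score them separately. To correct for nonspecific changes such as reduced synthesis, treat cells expressing mCherry-GFP without LC3 identically. For each channel, calculate R by dividing starved/fed in your tandem line by starved/fed in that control. Report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation.

If neither moves much, excess reporter may be masking the response. Split the positive cells into dim, middle and bright thirds by mCherry, using identical gates for fed and starved, and compare median GFP/mCherry within each. If the dim cells respond best, gate there for now, then sort a low-expressing pool or retransduce at an MOI below 0.3. If the fed cells are already full of red-only puncta, high basal flux may be narrowing your window, so plate more sparsely and refeed the night before and again at time zero.

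Next run, try 5, 8 and 12 h, washing twice into EBSS, with and without 100 nM baf. Baf should largely prevent both losses if they are lysosomal. If you need 5 h data now, use GFP alone (provided baf rescues it), use the plain GFP-LC3 line or count red-only puncta by live imaging.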